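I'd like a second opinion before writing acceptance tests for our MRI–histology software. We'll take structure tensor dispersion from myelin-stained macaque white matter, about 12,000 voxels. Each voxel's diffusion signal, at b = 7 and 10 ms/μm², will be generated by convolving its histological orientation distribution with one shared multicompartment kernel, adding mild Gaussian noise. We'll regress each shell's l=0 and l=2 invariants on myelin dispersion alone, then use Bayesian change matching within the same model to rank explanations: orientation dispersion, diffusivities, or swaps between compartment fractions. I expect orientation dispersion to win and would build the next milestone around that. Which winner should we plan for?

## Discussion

The outcome follows largely from how the signals are generated. Spherical convolution multiplies each harmonic order of the orientation distribution by the matching kernel coefficient. For normalized distributions, the l=0 term depends only on the kernel, which is identical in every voxel. Its slope against dispersion should therefore be zero in both shells, while the l=2 magnitude should fall as dispersion rises.

Could another parameter imitate that pattern? At these high b values, extra-axonal signal is strongly suppressed, so changing the axonal fraction moves l=0 and l=2 together. Changing axial diffusivity also moves l=0. Swaps between strongly attenuated compartments produce little signal change and have no natural reason to affect l=2 alone. Dispersion is the candidate that changes anisotropy while exactly preserving the spherical mean.

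In real tissue, dispersion could covary with axon density and confound a regression on one predictor, but the shared kernel excludes that here. Staining artifacts and the two-dimensional nature of histology also matter little, because the same distributions supply both predictor and signal. A mismatch in distribution shape could bend the relationship or alter its slope without creating an l=0 trend. Finally, Gaussian noise introduces no Rician floor, and any small bias in the l=2 magnitude should leave the direction of change clear across 12,000 voxels.

Orientation dispersion is very likely to win, and the milestone can be planned around it. The acceptance test should expect l=0 slopes near zero, negative slopes for l=2 magnitude, and dispersion ranked first.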